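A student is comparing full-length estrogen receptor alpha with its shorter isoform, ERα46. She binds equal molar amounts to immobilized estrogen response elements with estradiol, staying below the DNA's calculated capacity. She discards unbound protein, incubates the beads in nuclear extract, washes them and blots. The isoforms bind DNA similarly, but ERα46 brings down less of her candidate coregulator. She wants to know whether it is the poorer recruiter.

**1. Does her blot settle the question?**

No. Recruitment can pass through a maximum as input rises, and similar DNA binders can peak several-fold apart. ERα46 could be overloaded, even with spare DNA and unbound protein discarded. How often this happens is uncertain, so she must test less receptor as well as more.

**2. How should she choose the amounts?**

Holding everything else at final settings, she should run complete pulldowns on a twofold series of each isoform, about 0.06 to 4 µg, plus a receptor-free blank. She probes for two established coactivators of both isoforms, a shared receptor epitope and a receptor-independent loading control. Each isoform gets the lowest input giving nearly maximal recovery of the first coactivator above the blank, provided the second also recovers well. A maximum at either end calls for a wider series.

**3. What should she report?**

From three independent pulldowns at those inputs, compared on one gel, she reports absolute recovery and (candidate − blank) / receptor retained after washing. Neither measures affinity, and differences need checking at adjacent doses and in cells.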